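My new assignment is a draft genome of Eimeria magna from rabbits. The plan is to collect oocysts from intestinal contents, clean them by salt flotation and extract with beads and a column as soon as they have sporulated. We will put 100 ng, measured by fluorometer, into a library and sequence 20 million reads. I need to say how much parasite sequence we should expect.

I notice that we will measure a whole class of molecule and treat it as coming from one source. If other sources contribute, we overestimate ours, and the scarcer it is, the worse the error. HIV assays show how far this can go: total Gag protein in culture fluid can rise while particle release collapses, probably because free protein is detected along with particles.

My 100 ng could be largely rabbit and bacterial DNA, which a reagent blank would never reveal. I might promise an assembly and receive only scattered parasite reads.

That can happen with E. tenella, where just-sporulated oocysts give under 1× from a run of roughly this size. Ageing them to five weeks improves depth about tenfold again, probably as contaminating DNA breaks down, and organellar reads remain a small share. The evidence is slight and from another species, so I will warn of poor coverage without promising a figure.

I will propose about five weeks in 2% potassium dichromate at 21°C with agitation, testing weekly aliquots by qPCR for parasite nuclear copies per nanogram. Once that value stops rising, I will wash, extract, and base my forecast on a shallow pilot.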